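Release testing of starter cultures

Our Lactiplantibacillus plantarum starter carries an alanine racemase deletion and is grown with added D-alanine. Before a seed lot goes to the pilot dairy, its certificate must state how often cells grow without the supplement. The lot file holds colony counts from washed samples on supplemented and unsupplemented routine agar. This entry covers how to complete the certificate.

D-alanine builds the cell wall, so weak-walled escapees may burst on routine agar and go uncounted.

1. Plate the same washed cultures on routine agar and on agar protected with sucrose and magnesium, each with and without D-alanine. The evidence comes from E. coli, so check that supplemented cells grow well on both.
2. Count until numbers plateau, because escapees can be slow.
3. Restreak on the originating selective medium to preserve fragile isolates.
4. Divide confirmed escapees by viable cells plated for each medium. Certify the higher frequency to avoid overstating containment.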